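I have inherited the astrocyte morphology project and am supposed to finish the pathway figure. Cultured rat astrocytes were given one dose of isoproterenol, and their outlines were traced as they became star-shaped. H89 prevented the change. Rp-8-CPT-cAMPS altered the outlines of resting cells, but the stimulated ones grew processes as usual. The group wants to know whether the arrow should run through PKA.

Rp works at rest, so rising cAMP may simply outcompete it. Before blaming H89's other targets, I'll hold Rp constant and cut isoproterenol three- to fourfold, further if needed, provided vehicle cells still respond clearly. Each treatment gets its own resting baseline. Inhibition there would favor PKA, pending biosensor timing and an independent inhibitor. The precedent is thin and comes from T cells, so I'll measure cAMP here. I'd do that even for a Gi-coupled receptor, since CXCL12 rapidly raises cAMP in CEM T cells, partly through calcium.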